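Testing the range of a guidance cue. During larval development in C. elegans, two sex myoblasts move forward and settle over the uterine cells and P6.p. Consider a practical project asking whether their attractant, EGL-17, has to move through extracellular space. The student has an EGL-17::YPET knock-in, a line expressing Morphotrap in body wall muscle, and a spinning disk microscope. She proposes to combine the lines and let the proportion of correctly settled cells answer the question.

A trap tests dispersal only if it captures the ligand. This one does not visibly capture EGL-17::YPET, and the myoblasts settle normally despite needing dispersed EGL-17.

The receptor makes an effective substitute. Insert single-copy Pmyo-3>egl-15(5a)::SL2::2x mKate2::PH at a safe harbour, and combine it with endogenous egl-17::mNeonGreen and a myoblast marker. Keep animals well fed at 20°C, mount them in 0.1 mmol/l levamisole on 3-5% agarose, and image within 1 h. The signal is barely above background, so use sensitive settings and subtract gut autofluorescence as needed. Score both myoblasts after migration normally ends, comparing ligand content with no-sink controls at the same stage and position. Ligand collects on muscle near the source, but depletion is partial. About half the cells are mispositioned, and even correctly placed cells contain less ligand.

Tethering the endogenous protein, as in egl-17::mNG::nlg-1TM, blocks dispersal and disrupts migration in essentially all myoblasts. To control for activity, express the tethered form in muscles touching the myoblasts of otherwise wild-type animals, where it disrupts migration as free ligand does.

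The student should replace her planned cross with the receptor sink, and use the tether and its control as the decisive test.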